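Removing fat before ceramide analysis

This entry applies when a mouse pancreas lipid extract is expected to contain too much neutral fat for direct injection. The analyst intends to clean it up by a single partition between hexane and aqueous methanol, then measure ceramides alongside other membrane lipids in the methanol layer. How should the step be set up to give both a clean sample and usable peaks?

Control the methanol's water content. At 2:1 hexane to methanol, ceramide signal drops about a quarter with 2% water and over half with 5%, against anhydrous solvent. Major phospholipids and hexosylceramides remain mostly in the methanol, masking the problem.

Begin at 2%, which curbs triglyceride and cholesteryl ester carryover. If fat persists, first try larger volumes or repeated partitions. For these or other changed conditions, measure ceramide and triglyceride in both layers at 0% and your intended water level. Select the least water that removes enough fat.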